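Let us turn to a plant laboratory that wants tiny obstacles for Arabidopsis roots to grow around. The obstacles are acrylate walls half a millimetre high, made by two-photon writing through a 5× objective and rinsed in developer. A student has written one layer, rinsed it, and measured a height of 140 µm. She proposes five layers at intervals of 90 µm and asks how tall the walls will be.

Geometry says four times 90, plus 140, which is 500. But geometry assumes that the joints withstand the rinse. The workable interval can be around a fifth of what a lone layer suggests, so she may find slumped walls or bare glass. We suspect that the tips of each long voxel are barely crosslinked. That explanation is inferred, and the factor is uncertain for her resin, so she must calibrate.

She should write full-height blocks at intervals of 5 µm, then 10 to 90 in tens, across several powers and speeds that single layers survive. Hatching, surface preparation and rinsing must match the real walls. She then views the developed blocks sideways, divides each height by its design value, and keeps the largest interval that consistently leaves sound blocks scoring near one. Excess height warns of overcuring.

Could she simply turn up the laser, or scan slowly? Expect the joints to fail anyway. Settle the interval first, gain time through faster scanning, and inspect the actual walls before and after rinsing.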